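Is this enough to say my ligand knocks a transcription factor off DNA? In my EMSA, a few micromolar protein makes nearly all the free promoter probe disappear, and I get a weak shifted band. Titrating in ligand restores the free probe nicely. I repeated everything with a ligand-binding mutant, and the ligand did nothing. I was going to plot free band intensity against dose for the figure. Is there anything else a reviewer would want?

That plot could report a large affinity loss where there is almost none. It counts precipitated probe as bound, so a ligand that merely keeps your protein soluble looks like a releasing signal. Both actions need ligand binding, so your mutant cannot distinguish them.

Rescan with the wells included. Divide free (F), complex (C), well (W) and smear signals by the total in your probe-only lane. The unrecovered share is 1 − F − C − W − smear. Does your weak band lose as much as F gains? If it holds steady while W or the unrecovered share drops, suspect solubilization.

How often this happens is not established, so check your own protein. Try unrelated DNA of matching length, and compare supernatant signal before and after centrifuging, with and without ligand.

Finally, spin out precipitate and run full solution binding curves without ligand, with saturating ligand and with a nonbinding analogue. Use less protein if much of it pellets. Claim release only when Kd rises clearly beyond both replicate uncertainty and the analogue's shift.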